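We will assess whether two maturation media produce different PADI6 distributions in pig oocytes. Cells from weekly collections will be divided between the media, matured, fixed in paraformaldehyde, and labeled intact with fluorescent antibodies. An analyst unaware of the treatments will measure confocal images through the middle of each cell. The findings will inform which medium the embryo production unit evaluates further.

Each collection will be permeabilized and briefly blocked directly after fixation, then receive primary antibody for one hour at room temperature. Banking fixed cells or staining overnight for deeper penetration could distort both groups, since either can produce a spurious peripheral band of lattice proteins in mice. Laboratories report differing outcomes, and pigs may require other timings. Before comparing media, the analyst will therefore check mean cortical divided by mean interior intensity in immediately stained and overnight-held cells. An increase with holding will be classified as artifact, and persistent enrichment will be checked in sections.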